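Deleting a mycobacterial gene with and without a spare copy is meant to reveal whether cells can live without it. Yet a deletion obtainable only with the spare can grow almost normally once the spare is removed. Possibly the spare just helps mutants arise, compete or survive selection.

I've also been reading about plant autophagy, where fluorescent spots are taken to mark proteins arriving on membranes. An inhibitor can erase the spots while the proteins stay attached, possibly on structures too small to stand out.

The mechanisms differ, but colonies demand more than viability, and spots more than attachment. Now to my own job.

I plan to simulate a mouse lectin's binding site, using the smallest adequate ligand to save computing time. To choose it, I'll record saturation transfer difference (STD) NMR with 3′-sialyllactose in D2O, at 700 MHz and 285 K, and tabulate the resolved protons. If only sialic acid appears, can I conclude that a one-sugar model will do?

I too would be inferring absence from an indicator that is harder to satisfy than my actual question. My equivalent of a colony or spot is a resolved proton receiving saturation. Hydroxyl protons exchange away, and those around galactose O4 and C6 are crowded, so I could end up simulating a complex that barely forms.

The spectrum wouldn't justify one sugar. Galactose can contribute some 30% of the buried surface, and be needed for measurable binding, without a signal even from its linkage proton. I'll mark overlapped protons as undetermined and run α-methyl sialoside and 6′-sialyllactose alongside the parent, all at 2 mM with 50 µM protein. If all bind, I can truncate. If only the parent binds, galactose stays in the model.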